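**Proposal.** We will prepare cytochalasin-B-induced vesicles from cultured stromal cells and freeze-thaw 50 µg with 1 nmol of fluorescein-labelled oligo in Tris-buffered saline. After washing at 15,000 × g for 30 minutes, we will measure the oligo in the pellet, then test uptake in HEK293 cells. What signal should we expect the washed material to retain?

**Review.** Keeping only a pellet makes a result depend on how well the target comes down, and poorly collected material reads low. With small preparations of natural extracellular vesicles, one ultracentrifugation after loading can abolish most of the oligo signal, probably for that reason.

That explanation requires vesicles that are hard to recover. Those induced with cytochalasin B can be collected under exactly the conditions you propose, with cargo still associated.

Expect a measurable but small share of the input, roughly 2% if you load in 20 µL and retention scales with vesicle mass, although the evidence for that figure is limited. Keep the 30-minute wash at 15,000 × g, resuspend the pellet, measure its oligo and dose the cells as planned.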